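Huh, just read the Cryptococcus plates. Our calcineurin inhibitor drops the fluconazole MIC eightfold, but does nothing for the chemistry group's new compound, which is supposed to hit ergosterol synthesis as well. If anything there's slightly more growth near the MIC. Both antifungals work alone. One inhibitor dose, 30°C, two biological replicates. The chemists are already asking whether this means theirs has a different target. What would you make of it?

I'd tell the chemists that it's interesting, but doesn't yet show a different target. Calcineurin helps cells survive the membrane stress caused by sterol disruption, so I'd expect another clean Erg11 inhibitor to behave like fluconazole. However, one inhibitor dose samples very little of the interaction, and slightly more growth near the MIC may be ordinary assay variation.

I'd consider these explanations, in this order:

1. The compound inhibits ergosterol synthesis, but a second activity sets its MIC. Growth would then stop before the cells came to depend on calcineurin. You'd see only modest sterol changes at the MIC.
2. The assay missed the interaction. Poor solubility or aggregation can cap the free concentration or soak up your inhibitor, and precipitate can look like growth. Inspect cell-free wells containing both compounds, and plate the questionable wells for counts. An inhibitor that works with fluconazole could also interfere with another drug against the same pathway, masking sensitization. Suspect that if the extra growth repeats and rises with inhibitor dose.
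3. It hits another step, or another pathway. A different step alone isn't a complete explanation, since terbinafine and fenpropimorph also synergize with calcineurin inhibitors in Candida.

The most direct test is sterol profiling by GC-MS. Treat for about six hours at half, one and two times the MIC, alongside vehicle and fluconazole at matched growth inhibition. Falling ergosterol with accumulating 14-methyl sterols, such as eburicol, points to Erg11. Different precursors suggest another step, such as squalene for Erg1, while unchanged sterols argue against the pathway. Without GC-MS, a 240 to 300 nm scan of saponified, heptane-extracted cells will show ergosterol depletion, though it won't reliably identify the step.

Meanwhile, run full checkerboards for both antifungals on three separate days, with matched DMSO, reading OD at 72 hours against the same endpoint. An FIC index of 0.5 or less supports synergy, and I wouldn't claim antagonism unless it exceeds 4. Stay at 30°C, because Cryptococcus needs calcineurin to grow at 37°C. If you can get a cna1 deletion, include it: hypersensitivity to fluconazole alone would confirm the difference without any drug mixing. If it's hypersensitive to both, see whether your inhibitor rescues it from the new compound. Rescue would mean your negative result says nothing about calcineurin, so switch to a structurally unrelated inhibitor.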